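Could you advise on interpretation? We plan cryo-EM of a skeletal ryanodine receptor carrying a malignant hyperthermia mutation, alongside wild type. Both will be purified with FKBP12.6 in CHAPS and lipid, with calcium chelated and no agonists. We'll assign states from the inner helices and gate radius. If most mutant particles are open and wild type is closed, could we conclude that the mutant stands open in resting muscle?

Reviewers often fear that a shifted cytosolic shell has been mistaken for an open pore, but you're measuring the gate itself.

My concern is that both samples share an additive that hugely outnumbers the protein. In that quantity, even a slight chemical preference can decide which form a protein takes. Iodixanol, for instance, is added to collagen purely for optical reasons, yet stops it assembling into a gel.

Your CHAPS preparation can favour opening, with the detergent the probable cause. Wild type resists, while a mutant with weakened closed-state contacts may give way. It can then be mostly open on the grid despite hardly opening in resting bilayers, so your conclusion could grossly overstate any leak.

Treat the preparation as a possible stimulus, even with wild type closed. Keep that control identical down to grid support and processing. Then compare both proteins in bilayers, at rest and with 2 mM ATP at 40 nM free calcium. It's the stimulated recordings that should rank them as your grids do. If they agree, report that the mutant is more easily opened than wild type, without presenting particle fractions as open probabilities in muscle.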